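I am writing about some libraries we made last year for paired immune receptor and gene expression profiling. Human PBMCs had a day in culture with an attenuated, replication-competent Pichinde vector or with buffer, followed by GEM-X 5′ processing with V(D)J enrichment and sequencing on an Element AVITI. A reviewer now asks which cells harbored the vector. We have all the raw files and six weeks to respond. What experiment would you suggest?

You can probably answer from your gene expression files. Pichinde RNA has no poly(A) tail, which might suggest starting over with virus-specific priming, yet the oligo-dT in your kit copies it well enough to map tropism. That happens before receptor enrichment or sequencing, so neither changes the plan.

Build a human reference with five extra annotated genes, using the coding sequences for NP, GP, L, Z and your insert. Rerun both conditions against it. Treat any detected vector gene as a positive call, tabulate the positive proportion by donor and cell type, and list depth-normalized NP in positive cells separately.

Judge success in the monocytes, where around a third may be positive at a multiplicity of one. Your overall percentage will be much lower, because lymphocytes dominate PBMCs and rarely score. Verify that buffer samples are negative, and raise the cutoff if exposed lymphocytes or empty droplets carry appreciable background.

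Tell the reviewer that this measures vector RNA with unknown sensitivity and does not establish productive infection. New primers are warranted only if signal stays weak despite separate evidence of infection.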